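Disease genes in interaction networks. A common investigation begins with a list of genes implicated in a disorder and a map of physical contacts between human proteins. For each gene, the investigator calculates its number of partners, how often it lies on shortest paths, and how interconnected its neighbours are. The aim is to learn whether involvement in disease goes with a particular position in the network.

The comparison group largely decides the answer. Disease genes gather in certain functions, and functions have their own topology: complexes are dense, while metabolism is sparse. Uniform sampling therefore usually exaggerates the disease-specific difference. Neither systematic screening nor degree matching equalises function.

Build controls with the same functional composition. Take Gene Ontology process annotations, including ancestors but omitting electronic and interaction-derived evidence. Retain terms covering at least 500 genes whose children each cover fewer. Working only with annotated network genes, draw a non-disease set S as large as the disease set D. Calculate Σₜ(Dₜ − Sₜ)², where Dₜ and Sₜ count genes carrying term t. Because each gene brings several annotations, reduce this distance by proposing random one-for-one swaps and accepting only improvements. Stop at zero or after 100,000 proposals, checking for a plateau.

Generate 1,000 sets independently and confirm that they are not nearly identical. At each quartile, p is the fraction of sets at least as extreme as D. Report unmatched results too. A surviving difference exceeds what annotated function explains, without establishing causation.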